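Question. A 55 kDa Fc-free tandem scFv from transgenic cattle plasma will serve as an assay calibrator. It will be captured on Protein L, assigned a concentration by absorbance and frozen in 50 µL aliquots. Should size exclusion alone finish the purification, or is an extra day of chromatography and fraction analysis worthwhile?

Model answer. The shorter route credits a whole peak to one member of a mixture. Anything sharing that position inflates the expected substance. In magnetic resonance spectra of mouse lumbar cord, for example, the peak conventionally called myo-inositol is probably mostly glycine.

Here, bovine kappa chains of about 50 kDa can accompany the monomer, so the calibrator would contain less scFv than its label claims.

Take the extra day. Despite binding charts, Protein L eluates can contain bovine IgG and albumin–product complexes as well as kappa chains. Pass the eluate over Protein G, which retains IgG, and keep the Fc-free product in the flow-through. After size exclusion, examine fractions on silver-stained gels, where reduction should move kappa dimers to 25 kDa. Pool only the cleanest monomer fractions.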